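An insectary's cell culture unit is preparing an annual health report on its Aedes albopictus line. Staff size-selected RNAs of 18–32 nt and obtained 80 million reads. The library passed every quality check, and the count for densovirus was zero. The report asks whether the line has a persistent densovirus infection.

Start from what generates a count:

Expected viral reads ∝ viral RNA abundance × small RNA yield per viral RNA × sequencing depth.

Quality checks vouch for usable depth alone. Yield depends on the cells, and it can be high in one infected stock yet essentially zero in another of the same line, though nobody knows how commonly. A zero product therefore cannot distinguish absent virus from absent processing, at any depth.

It follows that staff need a measurement independent of yield. They should run controlled RT-PCR on this stock, targeting two viral regions and a host transcript, and report "undetermined" meanwhile.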